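Anyone studying mitochondria would assume that more cytochrome c in the cytosol means more has leaked. I read that in amyloid-treated microglia, the brain's immune cells, this can put cell lines in reverse order, probably because some dispatch more of the leaked protein in vesicles.

The immune receptor CD16a is similarly awkward. A drug that prevents its shedding preserves it on natural killer cells in mouse blood, yet levels inside tumours can drop, probably through altered production and uptake. Each measurement seems to have a second drain that nobody is watching.

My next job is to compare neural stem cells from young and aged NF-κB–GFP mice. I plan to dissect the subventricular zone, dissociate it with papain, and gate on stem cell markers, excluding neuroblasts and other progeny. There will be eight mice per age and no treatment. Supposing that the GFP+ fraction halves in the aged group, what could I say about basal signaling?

I too would be watching one pool, which can empty through faster drainage alone. My gate corresponds to the cytosol or the cell surface, and differentiation to export or uptake. If activated old cells move on sooner, I would report a loss of signaling that never occurred.

I don't know that this happens in brain. But in marrow stem cells the positive fraction can shrink with age as signaling grows, possibly because strong responders differentiate and weak ones fall below detection.

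So I could say only that green cells were scarcer. For signaling, I'll rely on phospho-p65 and endogenous target transcripts in fresh stem cells. I'll challenge both ages with TNF to look for a silenced reporter, then compare self-renewal and differentiation in sorted GFP+ and GFP− cells. Even if old positives renew poorly, I'll need lineage tracing before claiming that they leave.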